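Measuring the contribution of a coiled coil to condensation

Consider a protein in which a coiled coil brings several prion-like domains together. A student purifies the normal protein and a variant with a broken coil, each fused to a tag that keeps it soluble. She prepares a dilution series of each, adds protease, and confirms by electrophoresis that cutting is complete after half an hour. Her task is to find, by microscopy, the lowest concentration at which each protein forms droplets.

The slower protein must set the observation time. Without its coil, the variant may remain transparent for 10–12 hours at concentrations that ultimately yield droplets, probably because it nucleates slowly. Wells that look empty after an hour or two consequently place no limit on its threshold.

The student should seal both series upon adding protease, incubate them at constant temperature for at least 12 hours, and score them together. Because this interval does not guarantee equilibrium, she should inspect them again at 24 hours and continue if either threshold is falling.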